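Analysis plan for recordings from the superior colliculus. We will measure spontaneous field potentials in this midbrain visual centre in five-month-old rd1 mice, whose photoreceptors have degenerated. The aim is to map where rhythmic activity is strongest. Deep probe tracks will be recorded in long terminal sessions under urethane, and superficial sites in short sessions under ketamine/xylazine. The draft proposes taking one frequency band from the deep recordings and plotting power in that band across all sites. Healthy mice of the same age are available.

Compare the two anaesthetics at the same collicular site before choosing a band or combining any maps. At the cornea of adult rd1 mice, urethane gives a spontaneous peak near 7-8 Hz and about 1 Hz wide, whereas ketamine/xylazine gives one at roughly 10-15 Hz and 5 Hz wide. Those figures cannot be assumed for the colliculus. If it behaves similarly, however, a band chosen under urethane would miss most superficial activity, and we would mistake a drug effect for a depth gradient.

1. We will assign a few age-matched rd1 mice and a healthy control to each anaesthetic, and record at one common depth in darkness.
2. The intraperitoneal doses will be 1.6 g/kg urethane, or 87.5 mg/kg ketamine with 10 mg/kg xylazine. The latter lasts about an hour, and we will log top-ups because anaesthetic depth fluctuates with them. We will omit benzodiazepines, since diazepam shrinks and narrows the rd1 corneal peak.
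3. Heartbeat and breathing will be recorded alongside the probe signal. Any peak that follows either will be excluded as artefact. A peak also present in controls will not be attributed specifically to degeneration.
4. For each animal, we will average the spectra of five-second epochs and fit log power as a background plus Gaussian peaks, extracting centre, width and height.
5. If the anaesthetics agree, we will use the more stable one for the remaining work. If they differ, their data will stay separate, and the band will be defined under the anaesthetic used for mapping.
6. We will report each value with its anaesthetic, without presenting it as the waking rhythm.

Should the pilot show a difference, we will record both deep and superficial sites under urethane, which allows time for complete tracks, and build the map from those sessions alone.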